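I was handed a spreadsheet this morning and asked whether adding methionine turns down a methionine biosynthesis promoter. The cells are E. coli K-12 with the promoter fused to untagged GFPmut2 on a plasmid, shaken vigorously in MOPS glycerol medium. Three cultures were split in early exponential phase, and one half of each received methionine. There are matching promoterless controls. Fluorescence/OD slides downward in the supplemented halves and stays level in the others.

My first question is whether the reporter could produce this slide by itself. I would suspect that with EcFbFP or PpFbFP, which can fade under an unchanged promoter when E. coli expresses them strongly in minimal medium, above all on glycerol. Some of that protein gets degraded, and some may stay dark for want of flavin. In that case I would want a matched GFP or YFP strain before saying anything.

But these cells already carry GFPmut2. It uses no flavin, it is stable without a tag, and the shaking gives it oxygen. I can read the curves in the normal way.

I'll begin by removing the medium blanks and dividing fluorescence by OD. From each ratio I'll subtract that of the promoterless control in the same medium, which gives me c.

Next I'll plot ln(OD) against time, pick the straight stretch for each culture, and fit μ. Methionine could alter growth, so each half needs its own fit. I'll leave out the readings just after the addition, while previously made GFP finishes maturing.

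Over the same stretch I'll fit the slope s of ln(c), then calculate production per biomass as c(μ + s). I need this because old GFP lingers, so the raw ratio will understate how quickly the promoter responded. The level, unsupplemented curves reduce to cμ.

If s is close to −μ after supplementation, the signal is halving with each doubling and production has essentially stopped. If it lies between −μ and zero, some production remains. Anything steeper would need more than dilution, and I would recheck my background subtraction first.

Finally, I'll divide production in each supplemented half by that in its partner and report the three ratios with their mean. If they are clearly below one, I'll say that methionine turns the promoter down. This job needs no new constructs or blots.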